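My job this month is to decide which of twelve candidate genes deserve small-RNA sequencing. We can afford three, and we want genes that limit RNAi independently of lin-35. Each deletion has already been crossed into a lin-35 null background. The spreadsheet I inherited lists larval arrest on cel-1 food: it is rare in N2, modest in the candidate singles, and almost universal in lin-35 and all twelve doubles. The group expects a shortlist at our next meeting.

The shortlist depends on seeing which doubles exceed lin-35, and these saturated counts cannot show that. I need weaker food. My reflex is 100%, 50%, 25% and 10%, but N2 hardly responds, so lin-35 may be barely past the knockdown needed for arrest. Swapping a third of the culture for vector could remove nearly all of its phenotype. A wide series might leave every diluted plate looking healthy, and I would discard good candidates.

First, I will bring the RNAi and empty-vector cultures to the same density and prepare 100%, 85%, 75%, 67% and 50% mixtures, calculated as RNAi volume divided by total volume.

Second, I will titrate on lin-35, the more sensitive parent, adding one double if I have spare plates. Support for this narrow window is sparse, and our induction conditions could move it, so I cannot skip the pilot.

Third, I will pick the strongest mixture that leaves around 5–20% of lin-35 larvae arrested. Two parts RNAi to one part vector is my first guess. A baseline that low is fine because only increases interest me. If arrest plunges between adjacent mixtures, I will try doubles on the weaker one or test between them. I will go under 50% only if arrest is still high there.

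Fourth, each double goes beside both its singles on the same batch of plates, since a slight dose difference could pass for enhancement. Every genotype gets vector-only plates too, and I will keep them at 20°C because many synMuv B mutants arrest in the heat without RNAi. If all strains come out near zero or near complete arrest, I will adjust the dose and repeat.

Finally, I will retest promising doubles on an inherently weak second clone, such as myo-2, and check that each deletion is really null. Otherwise, exceeding both parents would not argue for separate pathways. The sequencing slots will go to the clearest enhancers that pass both checks.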